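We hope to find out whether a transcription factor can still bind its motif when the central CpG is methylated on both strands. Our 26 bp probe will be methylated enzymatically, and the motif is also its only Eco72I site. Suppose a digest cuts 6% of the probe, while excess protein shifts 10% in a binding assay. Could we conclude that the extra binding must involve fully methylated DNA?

Not yet. Eco72I only partly cuts short duplexes methylated on either single strand, so hidden hemimethylated probe could explain the excess.

Digest your probe beside unmethylated, top-methylated, bottom-methylated and fully methylated versions (1.8 units per pmol, 16 hours, 37 °C). On a denaturing gel, the first will be completely cut and the last nearly intact. Divide 6% by the measured hemimethylated cut fraction. If that were half, up to 12% could be incompletely methylated, covering your whole shift. Claim binding to fully methylated DNA only if the shift clearly exceeds your calculated ceiling.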